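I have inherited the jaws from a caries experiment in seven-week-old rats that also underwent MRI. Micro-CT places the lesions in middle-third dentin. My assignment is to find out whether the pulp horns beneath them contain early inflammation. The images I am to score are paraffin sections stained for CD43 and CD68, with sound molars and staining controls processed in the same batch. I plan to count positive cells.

Would a healthy horn give me a false positive? On T2-weighted MRI it could, because sound horns are usually bright without any infiltrate. But I am scoring stained cells, and that normal water signal has no bearing on my counts. I can go ahead as planned. I will check the staining controls, code the slides, count positive cells per unit horn area at matched levels, and compare carious with sound teeth, using the animal as the unit. A reproducible excess, even a sparse one, supports early pulpitis.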